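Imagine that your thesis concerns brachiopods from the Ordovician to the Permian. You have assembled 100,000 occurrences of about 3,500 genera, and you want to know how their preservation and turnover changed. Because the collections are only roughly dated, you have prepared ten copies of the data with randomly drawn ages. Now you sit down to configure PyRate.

You will need Gibbs sampling for speed, and you will be tempted to add -mG because genera fossilise unequally. Leave it off, and disclose that simplification. With both, your ten runs can each look beautifully flat while giving wildly different preservation rates. Remember, a trapped chain looks flat too! Nobody knows how often this happens, and averaging merely hides it. Without -mG, Gibbs and Metropolis-Hastings give virtually interchangeable answers, which you can verify on a subset. And before you pool anything, draw all ten preservation curves on one graph.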